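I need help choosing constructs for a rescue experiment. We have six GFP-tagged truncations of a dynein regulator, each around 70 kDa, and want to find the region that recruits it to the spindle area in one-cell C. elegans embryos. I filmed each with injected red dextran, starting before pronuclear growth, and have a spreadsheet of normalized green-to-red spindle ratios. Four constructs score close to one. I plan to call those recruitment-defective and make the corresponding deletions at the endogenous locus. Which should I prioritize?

Rescore the constructs against a validated polyethylene glycol (PEG) tracer before choosing any deletions. Dextran accumulates in the spindle region after nuclear envelope breakdown, so a score of one may mean that both molecules are enriched. Dynein regulators can peak at only about one and a half times the starting intensity, and comparable tracer enrichment would make a working construct look defective. Another dextran size is unlikely to help, because different sizes accumulate with similar timing. PEG does not accumulate.

1. Start with the green channel you already have. Subtract background, mask centrosomes, and calculate N(t) as mean spindle intensity divided by mean embryo intensity before pronuclear growth. Provisionally remove any construct that rises like the full-length protein from your defective group.
2. Obtain nonreactive rhodamine-PEG, trying 20–40 kDa because PEG is bulky for its mass. Inject gonads, wait at least three hours, and confirm that intact pronuclei exclude it.
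3. Image PEG alone. Its spindle-to-cytoplasm ratio should settle near one, matching the final level of free GFP in separate embryos. Change the dye or polymer if it goes clearly higher. This check matters because evidence for the polymer difference is limited, and the suggested size and division are not validated procedures.
4. Film every truncation and the full-length protein with PEG. Align on tracer entry and calculate N for both colors.
5. Once PEG plateaus, calculate E(t) = N_protein(t)/N_PEG(t), looking especially at two to four minutes after breakdown. Plot N too, and recheck the tracer if the protein's N and E differ substantially.
6. Prioritize deletions whose constructs are well expressed but stay near E = 1 while the full-length protein exceeds it.

Those deletions will identify candidate regions needed for enrichment. Showing that a region binds something specific will take a separate experiment, since even dextran can collect there.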